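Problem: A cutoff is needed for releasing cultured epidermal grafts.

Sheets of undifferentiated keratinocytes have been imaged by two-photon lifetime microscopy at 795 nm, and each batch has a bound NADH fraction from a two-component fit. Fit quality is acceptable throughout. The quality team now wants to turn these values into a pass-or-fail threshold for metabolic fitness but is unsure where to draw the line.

Validate the measurement before setting a threshold, or you may grade batches by keratin content. Keratin fluoresces in the same band and pixels as NADH, and acceptable fits can count its roughly 1.5 ns decay as bound NADH. This worsens markedly from about 780 nm.

Collect fresh data at 720–750 nm. Confirm your setting by sweeping 725–810 nm against keratin-free cells, staying below any graft-specific lifetime increase. Compare batches by keratin immunoblot and, where practical, test keratin 5 knockdown against non-targeting controls. Even then, treat the bound fraction as apparent.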